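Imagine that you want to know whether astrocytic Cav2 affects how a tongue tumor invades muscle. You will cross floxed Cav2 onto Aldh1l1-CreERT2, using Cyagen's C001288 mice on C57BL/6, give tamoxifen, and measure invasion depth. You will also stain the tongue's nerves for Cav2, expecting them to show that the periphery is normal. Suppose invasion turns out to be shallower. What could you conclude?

You could not yet credit astrocytes. In these mice, Cav2 can fall in the tongue nerves themselves, probably because Schwann cells recombine too, though indirect effects may contribute. Some staining may well remain, and without a proper baseline you could mistake that for normal.

So assume those nerves are affected. Compare both staining and invasion with floxed littermates that lack Cre and receive the same tamoxifen. If invasion is shallower against that control, conclude that Cav2 in Aldh1l1-expressing cells matters, and leave the particular population unassigned.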